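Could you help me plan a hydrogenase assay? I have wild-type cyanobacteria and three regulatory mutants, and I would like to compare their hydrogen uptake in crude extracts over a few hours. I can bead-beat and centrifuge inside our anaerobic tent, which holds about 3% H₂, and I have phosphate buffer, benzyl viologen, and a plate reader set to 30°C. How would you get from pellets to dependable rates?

Most people load the supernatant straight into the plate, but it can stop reacting in around half an hour, even in a tent. Instead, exchange each supernatant into anoxic phosphate buffer on a desalting column. Next, dilute to 0.5 mg/mL protein, including fresh reduced glutathione at 2.5 mM, and start the assay. Expect up to about double the top rate, with useful activity beyond two hours. The evidence is narrow and preparations vary, so try your wild type with neither step, with desalting only, and with both before committing the mutants.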